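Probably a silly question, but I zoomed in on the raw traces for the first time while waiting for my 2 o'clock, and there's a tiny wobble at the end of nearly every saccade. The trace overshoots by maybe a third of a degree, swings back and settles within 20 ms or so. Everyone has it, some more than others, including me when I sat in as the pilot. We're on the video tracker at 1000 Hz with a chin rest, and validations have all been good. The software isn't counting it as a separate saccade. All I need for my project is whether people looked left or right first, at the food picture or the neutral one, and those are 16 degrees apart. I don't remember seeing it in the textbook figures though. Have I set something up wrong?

No, your setup sounds fine. That wobble is a post-saccadic oscillation, and a third of a degree settling within 20 ms is typical for a video tracker at 1000 Hz. The tracker follows the pupil, and because the iris isn't rigid, the pupil jiggles briefly after the eyeball stops. The amount varies with the person and their pupil size. Textbook figures are often smoothed, schematic or recorded with search coils, which show much less of it.

It won't affect your left or right measure. The wobble is tiny beside your 16 degree separation, it comes after the direction has been decided, and your software isn't counting it as another saccade. It would mainly matter if you needed precise saccade durations or landing positions.

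Just score the first saccade after picture onset that is big enough to be a real look, say over 2 degrees, and drop trials where it starts within about 80 ms, since those are anticipations. There's no need to add filtering or change any settings, so carry on collecting.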